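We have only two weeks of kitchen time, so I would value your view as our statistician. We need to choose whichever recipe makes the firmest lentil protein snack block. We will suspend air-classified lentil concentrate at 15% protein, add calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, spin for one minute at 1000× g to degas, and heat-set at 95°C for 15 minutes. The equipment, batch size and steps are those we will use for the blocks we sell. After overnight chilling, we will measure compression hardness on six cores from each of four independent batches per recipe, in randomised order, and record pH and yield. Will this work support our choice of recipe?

Air-classified lentil concentrate brings some starch and fibre along with its protein, and calcium can make that protein aggregate. At roughly 150 g of protein per litre, the highest dose supplies 4.5 g of calcium per litre, or about 110 mM, so aggregation is plausible. Even one minute at 1000× g could then move starch granules and aggregates downwards, leaving a denser base or some separated liquid, to an extent that varies with the recipe.

That would complicate a claim about how calcium affects a uniform gel at exactly 15% protein. However, the blocks for sale will undergo the same spin in the same equipment at the same batch size. Any settling is therefore part of the product being compared, and the recorded yield will show if firmness comes with a loss of material.

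Calcium binding also releases protons from the protein, while the added chloride raises ionic strength. Either could change hardness during heat-setting. Both changes accompany the ingredient in production too, so they do not bias the choice between these recipes, and pH is being recorded. Heat penetration and overnight firming should likewise carry over, because the dimensions and steps are unchanged.

At measurement, six cores from one batch share a preparation, so they improve that batch's mean without counting as six independent replicates. The design has four true replicates per recipe, and randomised order protects against drift. With sixteen batch means, the standard error of a difference between recipes is about 0.7 times the standard deviation between batches, giving a 95% margin of roughly 1.5 standard deviations for a single comparison. Large differences should be evident. Close recipes could swap ranks, but choosing either would then sacrifice little firmness.

Yes, the work should support choosing the firmest of these four recipes, and confidence in that is high because it measures the required property on blocks made as they will be sold. The two weeks can be spent on the trial as planned.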